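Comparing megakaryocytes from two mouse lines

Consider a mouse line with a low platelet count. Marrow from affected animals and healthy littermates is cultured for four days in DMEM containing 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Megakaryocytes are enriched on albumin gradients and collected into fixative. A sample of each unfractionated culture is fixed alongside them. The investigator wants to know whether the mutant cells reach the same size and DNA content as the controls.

A hurried analysis could mistake poor culture conditions for a limited capacity of the cells. That risk arises when live mouse megakaryocytes are returned to serum after enrichment and scored for proplatelets over 24 hours. In such assays, cells matured in serum should pass directly from the gradient, through a gentle wash, into warm serum-free DMEM. More then form proplatelets, apparently because they arrest in G1, and marrow cells no longer require their customary hirudin. Experience differs among laboratories, so the gain should be checked by dividing at least three independent preparations between the two media.

In the present example, the cells were fixed on collection. There is no subsequent incubation in which serum could suppress anything, and both measurements concern maturation, for which serum is appropriate. Withdrawing it earlier could limit the polyploidization being measured. The conventional analysis therefore applies.

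1. Wash out the fixative and code the samples so that the analyst does not know their genotypes.
2. Stain a portion of each sample for CD41 to identify megakaryocytes, and image randomly selected fields with identical settings.
3. Outline intact cells and measure their areas. If a diameter is wanted, calculate it as 2 × √(area / π).
4. Label another portion for CD41, permeabilize it, treat it with RNase and stain the DNA with propidium iodide.
5. Record DNA content by flow cytometry, excluding aggregates while retaining large single cells. Report the percentage of CD41-positive cells in each ploidy class.
6. Use the unfractionated samples to describe the whole population. The gradient favors large cells and could obscure an excess of small ones in the mutant.
7. Summarize each animal separately, then compare the genotypes.

The results describe growth and polyploidization in culture. Whether the mutant also has difficulty extending proplatelets is a question for a separate experiment on living cells.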